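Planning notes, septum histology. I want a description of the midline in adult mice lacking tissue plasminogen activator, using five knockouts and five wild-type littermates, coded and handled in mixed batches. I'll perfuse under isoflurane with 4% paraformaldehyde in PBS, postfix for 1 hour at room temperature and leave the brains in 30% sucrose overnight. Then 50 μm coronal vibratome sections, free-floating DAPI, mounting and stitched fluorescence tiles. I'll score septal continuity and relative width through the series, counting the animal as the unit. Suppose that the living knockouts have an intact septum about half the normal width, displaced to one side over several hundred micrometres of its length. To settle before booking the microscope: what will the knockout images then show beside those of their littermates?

The main question is whether a difference present in life survives preparation. The septum lies between two fluid-filled ventricles, which can collapse or distend during perfusion, while fixation and sucrose cause some shrinkage. To erase or mimic the supposed phenotype, however, these effects would have to change septal width about twofold, or shift it consistently through many sections, in one genotype only. The mouse septum is a substantial block of tissue, roughly a millimetre across at its wider levels, anchored to the corpus callosum above and the basal forebrain below. Shrinkage of roughly 10 to 20% would affect both groups in mixed batches and largely cancel in relative width.

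A second concern is that a thinner septum might tear or drift during cutting and mounting, especially after a short postfix. Good perfusion provides much of the fixation, though, and a half-width septum should generally hold together at 50 μm. Occasional damage would appear as ragged edges, folds or shifts that vary between neighbouring sections. A real displacement extending over several hundred micrometres would run smoothly through roughly six to ten consecutive sections, which mounting accidents are unlikely to reproduce.

The knockout images should therefore show a continuous septum about half as wide as that of littermates at matched rostrocaudal levels, displaced to one side over a run of consecutive sections, probably with unequal lateral ventricles. The wild types should show a full-width septum near the midline. Stitched DAPI images will resolve this easily, although absolute dimensions will differ somewhat from those in life. Since floating sections can flip, a nick in one hemisphere will preserve the direction of displacement through the series. The microscope can be booked for the plan as it stands.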